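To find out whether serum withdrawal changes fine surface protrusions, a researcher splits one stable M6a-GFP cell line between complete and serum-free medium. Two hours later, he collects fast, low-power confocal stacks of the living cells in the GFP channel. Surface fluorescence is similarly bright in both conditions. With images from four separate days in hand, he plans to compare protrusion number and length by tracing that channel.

Trace the GFP images as planned, applying identical rules to both conditions.

**Question 1. When would such tracing underestimate protrusions?**

Trouble arises when thin, protein-induced tubules are traced with an added stain such as DiI-C18, which may fill them incompletely. Whichever group has more tubules then loses more from its measurements. Fixation can cause further losses by shortening or destroying the protrusions themselves.

**Question 2. Why can this researcher go ahead?**

He recorded the inducing protein's own tag in living cells, and both conditions carry that same tag at similar brightness. His images therefore depend on neither dye entry nor survival through fixation. Another stain or a fixed comparison would add nothing to this question.

**Question 3. What should he measure and report?**

He should conceal the condition labels, set a length cutoff such as 5 µm, and trace attached protrusions from base to tip. Loose fragments get their own tally. He can then report counts per cell and length distributions, comparing the conditions with each day as a replicate.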